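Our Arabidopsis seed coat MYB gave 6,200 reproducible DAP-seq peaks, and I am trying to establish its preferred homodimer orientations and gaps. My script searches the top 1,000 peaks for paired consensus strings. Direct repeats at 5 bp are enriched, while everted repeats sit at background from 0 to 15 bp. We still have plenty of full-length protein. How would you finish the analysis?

Learn the tight dimer motifs across their full length, letting either half depart from the consensus. Use your protein for high-throughput SELEX on long random inserts, building matrices from enriched seeds and their single-mismatch neighbors. At 0–1 bp gaps, one half can become unrecognizable to your script, so an everted site could still be your commonest dimer. Well-validated examples are scarce, so verify any candidate. Require enrichment over shuffled peaks, then change the altered half's informative bases in the matrix and look for severalfold fewer matches. Until then, leave tight arrangements unresolved.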